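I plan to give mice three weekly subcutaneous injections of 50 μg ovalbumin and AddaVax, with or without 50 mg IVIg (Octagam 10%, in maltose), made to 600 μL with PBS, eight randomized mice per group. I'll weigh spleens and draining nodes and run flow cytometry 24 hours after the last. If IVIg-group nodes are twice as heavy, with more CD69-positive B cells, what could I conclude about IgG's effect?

We can begin with what we're measuring: node weight reflects cells and fluid, while CD69 reports recent activation through antigen receptors or cytokines.

Would we see both if the IgG were missing from the bottle? The 500 μL of Octagam brings roughly 45 mg of maltose that our controls lack. But the formulation is close to isotonic and only weakly buffered, and maltose is a small sugar that is readily absorbed and cleared. It would have to double node mass and activate B cells beyond what AddaVax already does, which is unlikely. A maltose-matched vehicle would be tidy, but should resemble PBS.

Then we ask what sort of IgG effect this is. Human IgG is foreign to mice, and we're repeatedly giving a thousand times more of it than ovalbumin, with adjuvant. A response against it could easily account for both findings, which limits what we can say about mechanism.

We could reasonably conclude that the IgG increases draining-node size and B-cell activation under these conditions, probably in large part as a foreign antigen. To claim altered ovalbumin immunity or a specific immunoregulatory action, we would need antigen-specific measurements and comparisons with mouse IgG and an unrelated foreign protein.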